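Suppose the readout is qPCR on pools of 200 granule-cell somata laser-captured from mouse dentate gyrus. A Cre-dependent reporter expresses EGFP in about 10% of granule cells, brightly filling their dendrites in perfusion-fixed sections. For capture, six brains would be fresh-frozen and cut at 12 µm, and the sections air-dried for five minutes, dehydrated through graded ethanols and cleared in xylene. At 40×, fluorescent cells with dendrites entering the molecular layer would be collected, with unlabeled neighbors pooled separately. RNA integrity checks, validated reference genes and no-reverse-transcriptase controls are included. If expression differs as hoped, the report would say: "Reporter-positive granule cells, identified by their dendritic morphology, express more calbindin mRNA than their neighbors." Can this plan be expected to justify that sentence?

The sentence requires both a valid expression comparison and recognition of the cells by fluorescence and dendritic shape at the moment of capture.

On the expression side, the stated controls address degradation, normalization and genomic DNA, while six brains provide paired biological replicates. Capturing fragments of adjacent cells in the packed granule layer would mainly dilute a difference. Sectioning at 12 µm will truncate many dendrites, although some suitably oriented cells should retain a proximal segment.

Identification then depends on whether those segments remain visible. The bright filling was observed after perfusion fixation, which crosslinks EGFP in place. The capture tissue is unfixed, and cell-filling EGFP is a soluble protein. Freezing, cutting and thawing onto a slide disrupt membranes and allow it to diffuse away. Ethanol and xylene are then expected to reduce the remaining fluorescence through dehydration and denaturation. Thin dendrites would probably disappear first, and even somata may be indistinguishable from their neighbors.

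This undermines both pools. Positive cells could not be selected by the stated morphology, and reporter-expressing cells that had lost their signal could be collected as unlabeled. None of the RNA controls would detect the error. Omitting the solvents would not prevent leakage, and staining afterward could not restore protein already lost, so EGFP needs to be immobilized before freezing.

As written, the plan cannot be expected to justify the sentence. The preparation should change to light perfusion fixation and cryoprotection, with minimal solvent exposure and an RNA extraction suited to fixed tissue. Before the six brains are committed, one pilot brain should establish that dendrites are visible on the capture microscope after full processing and that 200-cell pools give reliable calbindin and reference-gene amplification.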